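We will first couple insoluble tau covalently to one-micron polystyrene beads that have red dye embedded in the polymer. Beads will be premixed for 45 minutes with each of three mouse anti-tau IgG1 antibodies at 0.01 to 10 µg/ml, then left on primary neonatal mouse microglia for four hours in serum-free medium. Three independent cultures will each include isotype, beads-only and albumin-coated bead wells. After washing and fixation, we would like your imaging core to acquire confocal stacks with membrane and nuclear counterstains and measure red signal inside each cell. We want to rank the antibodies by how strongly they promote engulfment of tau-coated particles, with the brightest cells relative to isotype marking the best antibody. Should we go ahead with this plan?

Does a brighter cell really mean more engulfment? With labeled protein, the signal at four hours reflects uptake minus digestion, so an antibody that speeds degradation could look weak. Here the dye sits inside polystyrene, which microglia cannot digest and which shields it from lysosomal acid. Each bead should stay bright after its tau is destroyed, so red signal tracks cumulative uptake. Covalent coupling also keeps the target on the particle during premixing.

Could beads stuck to the surface be counted as eaten? Antibody can promote attachment, and washing will not remove every bound bead. But a one-micron bead is comparable to or larger than confocal axial resolution, and the stacks include a membrane stain. Some beads over thin processes will be ambiguous, while those in the cell body should be assignable. I doubt the remainder would reorder the antibodies.

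Might microglia eat so many beads unaided that antibody adds nothing visible? They do take up polystyrene through scavenger receptors. However, the beads-only, albumin and isotype wells measure that background, and a thousandfold concentration range gives room to separate antibodies even if the top doses plateau. Antibody bridging could make some clumps, but large ones would be evident in the images, and beads swallowed together have still been engulfed.

Are the antibodies being compared fairly in this medium? Mouse IgG1 engages the activating receptor Fc gamma RIII and the inhibitory receptor Fc gamma RIIB, both present on mouse microglia, and this requires no serum. All three share species and subclass, so differences should mainly reflect how they bind and decorate tau. Omitting serum also removes competing immunoglobulin and added complement, while three independent cultures will show whether the order repeats.

The measurement matches the stated aim of ranking antibodies by engulfment of tau-coated particles, and I am reasonably sure none of these concerns would distort it. Go ahead as planned.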